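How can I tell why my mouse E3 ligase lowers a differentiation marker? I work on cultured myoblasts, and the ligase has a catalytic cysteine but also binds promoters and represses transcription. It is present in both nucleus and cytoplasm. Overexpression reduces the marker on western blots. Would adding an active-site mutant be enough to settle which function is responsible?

Best answer: No, because the mutant may also stop repressing, and you would wrongly score that rescue as blocked degradation. Try fusing a nuclear export signal to your wild-type ligase. Check nuclear depletion by fractionation, adjust the unfused version to the same abundance, and run qPCR alongside your westerns. A fusion that loses mRNA repression yet still lowers the protein suggests degradation. Losing both effects suggests repression, unless degradation is nuclear or the tag inactivates the enzyme. The idea rests on limited parkin evidence, so validate yours with a known cytoplasmic substrate and half-life measurements.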